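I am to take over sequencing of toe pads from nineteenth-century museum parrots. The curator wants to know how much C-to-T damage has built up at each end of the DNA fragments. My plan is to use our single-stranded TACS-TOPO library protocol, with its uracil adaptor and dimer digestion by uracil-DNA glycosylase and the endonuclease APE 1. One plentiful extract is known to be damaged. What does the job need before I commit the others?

With ancient DNA, this adaptor and digestion wipe out 3′ C-to-T in TACS-TOPO libraries, leaving 5′ damage, yield and mapping rate looking healthy. If museum skins behave likewise, I would hand the curator a falsely lopsided profile.

I will make one library from the plentiful extract, divide it just before digestion and treat only half. Then I will compare yields, sequence both lightly and plot substitutions from each end. Equal damage and yield mean digestion stays. If neither half shows 3′ damage, I will examine read trimming and compare a library whose adaptor carries a dSpacer, a stable baseless residue, instead of uracil. If only the treated half loses out, my first move is that adaptor with neither enzyme, plus a gel for dimers at very low input.

My benchmate asks, "Can you count on that working for the parrots?"

No. It preserves both ends in ancient DNA, but neither the loss nor the cure is established for museum material. I will run the split first and hold the other extracts until I have the plots.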